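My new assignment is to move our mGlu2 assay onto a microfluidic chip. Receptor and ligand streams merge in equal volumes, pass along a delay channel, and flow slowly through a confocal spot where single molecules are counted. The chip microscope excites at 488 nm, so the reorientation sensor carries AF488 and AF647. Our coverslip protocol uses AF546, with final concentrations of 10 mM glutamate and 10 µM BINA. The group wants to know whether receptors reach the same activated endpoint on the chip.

Most people would load 20 µM BINA into the ligand syringe to reproduce the familiar 10 µM after mixing. But BINA gives fluorescent background in blue light, and I still have to pick out individual bursts against it, flow or no flow. I will aim for 1 µM at the detector. Provided glutamate is saturating, that should let the bursts stand out without sacrificing any reorientation.

My ligand syringe therefore needs 2 µM BINA and 20 mM glutamate. The other gets 100 pM receptor, giving 50 pM after mixing. I will keep our detergent buffer in both and predilute the BINA stock tenfold so the final solvent content stays put.

Before loading receptor, I will flow plain buffer and then the ligand mixture, with and without BINA, at the real laser power. All I have to go on is a qualitative observation from a single instrument, and the chip may add light of its own. My search allows 0.16 ms between photons, so the total has to be comfortably under roughly 6 kHz.

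Those blanks also supply my corrections. From each burst I will remove its duration multiplied by the background rate for that detector and mixture. Otherwise, stray donor counts would pull FRET down and push stoichiometry up. I cannot rely on this arithmetic to rescue 10 µM, because an undetected burst leaves nothing to correct.

To make sure the smaller dose is enough, I will compare active fractions at 1 and 10 µM on our AF546 reorientation sensor. Our closure construct would look much the same even without BINA, so it is no use here. Less ligand may also bind more slowly, so I will run a premixed sample to check that the delay is long enough.

My final comparison will use state populations, labeled with their doses. If the chip requires another detergent, I will repeat the saturation check.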